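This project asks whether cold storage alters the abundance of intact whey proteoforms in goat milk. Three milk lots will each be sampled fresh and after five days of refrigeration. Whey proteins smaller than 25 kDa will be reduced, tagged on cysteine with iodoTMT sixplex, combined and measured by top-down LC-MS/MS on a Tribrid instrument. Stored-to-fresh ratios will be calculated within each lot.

Each selected ion will undergo HCD at 80% for reporter measurement and, separately, CID at 25% for assignment. One compromise scan is inadequate because undigested proteins give up their reporters efficiently only well above sequencing energies. Stepping HCD through 30/40/50% may return sound ratios, but for just a quarter or so of cysteine-containing assignments. Pairing should approximately double the usable number, although some 40% may remain incomplete and will be excluded. As these estimates derive largely from bacteria, we will first measure the six-channel fraction in whey.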